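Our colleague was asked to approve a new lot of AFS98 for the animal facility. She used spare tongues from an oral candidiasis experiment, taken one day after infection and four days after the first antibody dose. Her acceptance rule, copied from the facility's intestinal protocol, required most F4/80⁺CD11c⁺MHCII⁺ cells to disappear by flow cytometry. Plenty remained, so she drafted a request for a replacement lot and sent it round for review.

The request should wait, because fully active antibody could fail this test. In the acutely infected tongue, four days of CSF1R blockade leaves Langerin⁻ CD11c⁺MHCII⁺ cells, mostly macrophages and monocyte-derived cells, at about their usual abundance. The population that disappears is the Langerin⁺ dendritic cells. An intestinal acceptance rule therefore watches the wrong cells. Switching to CD64 would not help, since these dendritic cells express it strongly too.

She should make Langerin⁺ loss her criterion. To recover those cells from the epithelium, she should digest trimmed, minced tongue with 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I for 45 minutes at 37°C, omitting any density gradient. She can then split live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b and compare bead-based counts with infected isotype controls. Those controls matter because infection itself reduces Langerin⁺ numbers.

If most Langerin⁺ cells are gone, ideally in epithelial sheets as well, the lot is active. This expectation has been established for only one schedule, so a previously approved lot should be run alongside it.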